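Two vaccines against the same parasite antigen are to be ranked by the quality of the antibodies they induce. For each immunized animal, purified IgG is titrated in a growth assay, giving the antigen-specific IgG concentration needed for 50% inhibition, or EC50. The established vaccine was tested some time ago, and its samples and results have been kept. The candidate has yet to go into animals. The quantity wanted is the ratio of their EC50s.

Each measurement carries contributions from the vaccine, the animal's cohort, the assay run and individual variation:

log EC50 = V + C + R + error.

Subtracting the established vaccine's old mean from the candidate's mean estimates ΔV + ΔC + ΔR. Re-assaying stored samples beside the new ones cancels ΔR, leaving ΔV + ΔC. The cohort term survives because it was fixed when the antibodies were made. Expressing potency per microgram of specific IgG corrects only for quantity, and adding candidate animals shrinks only the error.

That remaining term can amount to two- or threefold in either direction, although the evidence is limited to one antigen in rabbits. To cancel it, randomize one batch among candidate, established vaccine and negative controls, then immunize and assay them together. The difference in mean log EC50, d, now estimates ΔV. Using natural logs, the ratio's confidence interval is exp(d ± t × s × √(2/n)), with Student's critical value t, between-animal standard deviation s and n animals per group.

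The stored samples supply two checks. Repeated minus original results estimates drift or storage damage. If that is negligible, fresh comparator minus re-assayed archive estimates your own cohort or vaccine-lot effect.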